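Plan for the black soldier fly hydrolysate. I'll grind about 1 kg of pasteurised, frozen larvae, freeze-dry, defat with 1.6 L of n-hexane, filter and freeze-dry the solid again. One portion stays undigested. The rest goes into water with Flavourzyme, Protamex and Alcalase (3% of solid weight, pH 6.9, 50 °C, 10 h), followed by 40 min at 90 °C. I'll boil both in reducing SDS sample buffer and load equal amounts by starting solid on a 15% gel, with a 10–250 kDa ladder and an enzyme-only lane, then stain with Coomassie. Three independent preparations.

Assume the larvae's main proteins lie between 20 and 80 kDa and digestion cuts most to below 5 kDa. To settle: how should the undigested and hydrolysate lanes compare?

A larval protein enters this procedure already heated by pasteurisation, so it may be partly unfolded or aggregated, and the enzymes that would degrade or cross-link it are largely inactivated. Freezing and drying then leave it little opportunity to react. Its chain length, which is what the gel measures, should be mostly preserved.

Next it meets hexane, which might conceivably remove or precipitate some proteins selectively. To alter the comparison, however, the solvent would have to remove a large share of the major species or leave them insoluble even in boiling, reducing SDS. Dry proteins are essentially insoluble in hexane, so they stay in the retained solid while the fat leaves. Any denaturation matters little before a denaturing gel, and both portions come from the same defatted material. Some cuticular protein will resist extraction regardless, without erasing the main bands.

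In the digested portion, the protein then spends ten hours being cut internally and trimmed from its ends. Heating to 90 °C stops the proteases and may aggregate some survivors, but cannot rebuild the chains. Fragments below 5 kDa run at or near the dye front of a conventional 15% gel, fix poorly and bind little Coomassie. Equal loading by starting solid therefore will not give equal staining. The added enzymes could contribute bands, but at 3% of the solid these should be minor, and the enzyme-only lane will help identify them.

The undigested lane should show clear bands mainly between 20 and 80 kDa, possibly with some material at the well. In the hydrolysate lane, those bands should be absent or much weaker, leaving a largely pale lane with perhaps a smear near or below the 10 kDa marker and a few faint resistant or enzyme bands. That pattern indicates extensive hydrolysis, although this gel cannot size the small peptides.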